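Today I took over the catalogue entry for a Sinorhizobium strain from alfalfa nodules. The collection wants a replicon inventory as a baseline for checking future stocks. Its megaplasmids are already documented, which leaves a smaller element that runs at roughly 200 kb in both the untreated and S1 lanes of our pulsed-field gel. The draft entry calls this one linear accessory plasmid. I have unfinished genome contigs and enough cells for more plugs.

I cannot approve either "one" or "linear" yet. Circles in this bacterial family can enter a gel without S1, and labs differ on whether untreated circles stay in the well. I must check how ours behave. There could even be one element migrating and a similarly sized circle staying behind, with S1 bringing them to the same place. A stock could then lose that circle without losing a band.

I need candidates first, so I will examine all contigs unassigned to the chromosome or megaplasmids, and sequence outward PCR products across possible circular junctions.

Each candidate then gets its own Southern probe, tested against the others for specificity. The membrane must cover both lanes right through the wells. A signal that shifts from well to 200 kb after treatment, alongside a different probe's signal at 200 kb in both lanes, would expose an additional plasmid.

Finally, I will use single cutters with sites near the middle of each map. A circle will remain full length, while a linear element will split into two shorter fragments. Until everything agrees, the entry will say "at least one accessory plasmid, topology unresolved."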